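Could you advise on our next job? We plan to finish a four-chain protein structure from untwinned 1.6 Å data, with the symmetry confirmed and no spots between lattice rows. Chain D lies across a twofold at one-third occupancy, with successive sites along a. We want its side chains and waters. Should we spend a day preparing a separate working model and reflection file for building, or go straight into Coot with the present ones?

Most people would suspect twinning or a wrong space group, but you have excluded both. What concerns me is that you will be reading one object from an average of arrangements that cannot coexist. Such an average draws all the alternatives in the same place, and lowering the display threshold brings them all up together.

Here the alternatives are D and its twofold mate, each at a third of normal density. You could easily give D a side chain that belongs to the mate, or mistake part of the mate for water.

So spend the day, and use it to make a temporary supercell in which they don't overlap. Triple a, so that successive sites hold one orientation, the other and a vacancy, and check that your space group's operators reproduce this packing. Copy the ordered chains by one and two original a translations, include D once, and make every occupancy full.

Use REINDEX to convert the data to (3h, k, l). Extend the free-R flags to every supercell reflection, including the unmeasured ones, while preserving existing assignments. REFMAC5 will then fill the missing map terms with calculated values, which separates the densities. Those terms flatter your model, so validate rotamers and geometry throughout.

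In each round, correct D and one copy of each ordered chain, regenerate the duplicates, and refine with NCS restraints. Finally, collapse to the measured cell, set D and its solvent to 0.33, refine once against the original data, and deposit that model.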